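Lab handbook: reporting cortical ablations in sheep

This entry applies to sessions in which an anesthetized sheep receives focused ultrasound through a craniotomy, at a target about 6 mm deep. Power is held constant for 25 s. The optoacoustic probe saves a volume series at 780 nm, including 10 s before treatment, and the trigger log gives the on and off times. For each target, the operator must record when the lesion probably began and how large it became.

Judge damage by a break in the signal's rise during sonication. Coagulation increases scattering and probably reduces light in the core, so surrounding tissue can overtake it. Searching for the highest signal or a steepening rise can miss the lesion.

1. Rescale each voxel's signal S as (S − B)/B, with B its pretreatment median. This makes differently illuminated locations comparable.
2. Exclude voxels that fall from switch-on, because they probably reflect the probe's limited view. Retain those that rise before falling, because they carry the evidence of damage.
3. Form shell averages around the focus using r = √(x² + y² + (z/h)²), where z is the beam axis and h the ratio of axial to lateral focal width. Begin with 0.5 mm shells and go thinner if resolution and noise permit. Averaging suppresses noise while respecting the focal shape.
4. Log the innermost trace's downward turn as probable onset. At steady power, warming alone should produce a rise or plateau. This timing has not been independently verified.
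5. Fit A(1 − exp(−t/τ)) between the two triggers only, since cooling also lowers the signal. Mark shells with an interrupted rise and R² < 0.95. Require an initial rise above noise, because unheated shells also fail the fit.
6. When pulse or respiration disturbs the traces, mark shells with a minimum time derivative below −5% per second instead. Motion can ruin a fit without any damage. Support for this fallback is slight.
7. Enter V = (4/3)πhr³ for both the inner and outer radius of the outermost marked shell, because the boundary is located only coarsely. Note nearby vessels, which can deform the lesion, and remember that light limits depth to 1–2 cm.
8. Verify that an untreated region remains flat, and calibrate both thresholds on our own histology. Experience in other laboratories is mixed, and coagulation can raise the signal in other tissues or at other wavelengths.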